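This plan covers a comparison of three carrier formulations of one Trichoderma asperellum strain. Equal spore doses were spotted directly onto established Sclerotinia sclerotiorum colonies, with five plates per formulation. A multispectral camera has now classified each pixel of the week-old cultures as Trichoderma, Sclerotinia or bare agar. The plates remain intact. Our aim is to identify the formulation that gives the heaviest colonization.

Rank the formulations by Trichoderma DNA copies per whole Sclerotinia colony, measured by absolute qPCR with specific primers. Pixel classes cannot distinguish thin overgrowth from thick, and they miss invasion along the agar below.

Remove all mycelium within the colony's margin, right down to the agar. Weigh it, homogenize it and extract a weighed subsample. Read copies per reaction from a standard curve, correct for dilution, and divide by both the fraction of eluate assayed and the fraction of harvest extracted. Analyze log10 totals, with one value per plate.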